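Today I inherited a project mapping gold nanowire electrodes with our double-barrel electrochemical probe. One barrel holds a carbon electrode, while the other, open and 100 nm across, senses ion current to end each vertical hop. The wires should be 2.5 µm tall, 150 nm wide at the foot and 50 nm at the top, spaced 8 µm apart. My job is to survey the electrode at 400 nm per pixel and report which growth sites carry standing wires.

The carbon electrode plays no part in stopping this probe, so I must ask whether a wire can block enough ion current to reach the setpoint. Its wall angle is arctan[(150 − 50)/(2 × 2500)], about 1° from vertical. Its top is half the aperture and an eighth of a pixel. The probe could pass alongside and stop near the floor, and I would score an occupied site as empty. Smaller pixels would sample the tops better without making the sides more detectable.

I will incline the probe and its hop direction to 40° above the electrode, so that the opening faces the sides. Dividing wire height by sin 40° gives a minimum hop of about 3.9 µm, so I will use 5 µm. Dividing by tan 40° gives 3 µm shadows. I will correct the slope and convert to height using w sin 40° + u cos 40°, with w directed back along the probe and u perpendicular and upward.

This behaviour is thinly documented, and my bulky probe might brush the wires. Before scoring sites, I will scan a known patch with electron micrographs taken before and afterward.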